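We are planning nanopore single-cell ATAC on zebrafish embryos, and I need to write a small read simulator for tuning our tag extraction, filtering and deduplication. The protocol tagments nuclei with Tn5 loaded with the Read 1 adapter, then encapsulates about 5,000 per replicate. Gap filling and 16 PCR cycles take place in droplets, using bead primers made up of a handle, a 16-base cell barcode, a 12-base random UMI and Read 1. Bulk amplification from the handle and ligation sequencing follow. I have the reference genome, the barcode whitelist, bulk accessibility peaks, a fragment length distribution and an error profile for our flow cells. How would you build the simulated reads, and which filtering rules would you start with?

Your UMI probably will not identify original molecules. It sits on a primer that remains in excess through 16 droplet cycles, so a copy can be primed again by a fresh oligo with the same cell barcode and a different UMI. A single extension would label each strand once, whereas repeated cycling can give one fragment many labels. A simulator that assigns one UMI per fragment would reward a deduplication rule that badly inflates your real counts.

Before drawing two random UMIs per read, I should ask whether one end could inherit its tag from the other. A single Tn5 adapter gives every strand complementary ends, so a hairpin might let it copy its own tag. That argument establishes only a possibility. It took an experiment to find, on limited evidence so far, that most dual-barcode reads, about eight in ten, repeat the same UMI. A histogram of edit distances between paired UMIs in your first data should reveal this as a large peak near zero.

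I would make that fraction a simulator setting, starting at 0.8. Sample inserts from peaks plus background with your length distribution and uneven family sizes. Flank each with the full tag and its reverse complement, redrawing the second UMI only for the unmatched minority. Include single-tag reads and apply errors last, so that true copies sometimes disagree slightly. Keep all three classes, require a correctable, consistent cell barcode and a confident alignment, and collapse duplicates by cell and insertion coordinates.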